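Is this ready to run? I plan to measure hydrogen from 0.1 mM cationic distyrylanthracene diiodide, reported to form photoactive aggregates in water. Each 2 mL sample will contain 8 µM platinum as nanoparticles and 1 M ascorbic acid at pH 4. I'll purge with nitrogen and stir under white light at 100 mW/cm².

Best answer: You're carrying a structure over from one medium into another dominated by an additive. Weak interactions, multiplied by sheer abundance, can undo such structures. Proteins likewise can melt well below their published temperatures in detergent, probably because it favours the unfolded form.

Your additive, ascorbate, dissolves this dye, probably by swapping with its counterion. Expect bleaching and no hydrogen, which you might mistake for a bad dye.

The right anion matters more than high ionic strength, so include 50 µL of 1 M sodium iodide in each 2 mL. Charge-diffuse iodide drives assembly while leaving the platinum able to work. Confirm particles and increased emission, and use the quickly formed suspension without annealing, which would cost you roughly tenfold in activity.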